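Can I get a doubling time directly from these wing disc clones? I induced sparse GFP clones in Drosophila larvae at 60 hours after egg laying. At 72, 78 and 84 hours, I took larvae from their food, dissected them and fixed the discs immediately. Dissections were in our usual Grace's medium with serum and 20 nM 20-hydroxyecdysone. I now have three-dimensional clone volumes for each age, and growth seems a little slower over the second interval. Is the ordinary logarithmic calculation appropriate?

Yes, use the ordinary calculation. With discs this young, the medium would deserve attention if they had spent many hours growing in it. Explants can slow while looking healthy, possibly because extracellular adenosine inhibits proliferation, and you would then try adenosine deaminase at about 8.3 ng/ml before calling the slowdown intrinsic. Your discs were fixed straight after dissection, however. All the growth you measured took place inside feeding larvae, so there is no reason to alter the medium or repeat the collection.

Take the natural logarithm of each clone volume and average these within each disc. Then average across larvae at each age. The difference between successive ages, divided by six hours, is your growth rate, and the doubling time is ln(2) divided by that rate.

Use the same segmentation settings throughout, and obtain confidence intervals by resampling larvae, since clones from one animal are not independent. If the difference between the two rates is clear against that uncertainty, report it as a slowing of growth in vivo.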